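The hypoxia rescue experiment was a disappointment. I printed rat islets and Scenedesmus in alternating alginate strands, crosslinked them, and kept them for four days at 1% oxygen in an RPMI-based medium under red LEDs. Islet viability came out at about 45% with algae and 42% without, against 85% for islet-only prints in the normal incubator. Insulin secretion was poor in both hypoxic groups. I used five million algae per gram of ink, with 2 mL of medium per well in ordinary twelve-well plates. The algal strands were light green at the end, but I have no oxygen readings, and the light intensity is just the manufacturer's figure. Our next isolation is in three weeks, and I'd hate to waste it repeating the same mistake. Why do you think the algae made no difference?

Most likely the algae supplied too little oxygen, and if the prints went straight from crosslinking into RPMI-based medium, that's my first suspect. Scenedesmus can look normal after that transfer, then die over several days, which fits your light green strands. In an open well at 1% oxygen, much of any remaining output also escapes. Your 85% control suggests that printing and medium are fine for the islets.

I'd make these changes, in order:

1. Immediately after crosslinking, submerge the prints in TRIS-phosphate (TP) algal medium for five minutes. A quick rinse helps little. Replace TP's ammonium chloride, which harms mammalian cells, with 0.75 g/L sodium nitrate. Why soaking works is unclear, and it's less certain outside strontium crosslinking and 3:1 RPMI:TP medium.
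2. Increase the active biomass. Compare 5, 20 and 50 million algae per gram, using log-phase cultures acclimated to your medium.
3. Measure the light at the plate with a PAR meter, since it may be far below the quoted figure. Try 50, 100 and 150 µmol photons/m²/s, and keep it on, because algae consume oxygen in darkness.
4. Keep the diffusion path short. Print thin strands, ideally with algae closely ringing the islets, but minimise contact, which can reduce algal survival.
5. Check that the algae tolerate the conditions. Penicillin/streptomycin harms them, so use 100 µg/mL ampicillin. Some Scenedesmus strains struggle at 37 °C, LEDs add heat, and glucose can reduce net oxygen output. Measure the well temperature, and confirm that the gas includes 5% CO2.

You can test all this without islets. In week one, compare soaked, unsoaked and TP-only prints. Borrow an optical oxygen microsensor and measure against the strands inside the hypoxic chamber, with lights on and off, on days one, four and seven, since even soaked algae take days to adapt. Output that rises with brightness means light is limiting, while output that fades despite soaking suggests heat or medium, which a comparison at 30 °C will help separate. If it's heat, try a heat-tolerant Scenedesmus or Chlorella sorokiniana.

In week two, add INS-1 spheroids or similar to mimic the demand, and check their viability with and without the soak. I'd want roughly 40 mmHg or more sustained at their strand before committing islets. If you can't reach that, pre-grow an algal lattice in TP until dark green and add the islet gel on the day.

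For the real run, keep your three groups and add co-prints in hypoxic darkness and lit normoxia, to separate photosynthesis from any harm the algae cause. Soak all groups alike. Sample at 24 hours too, and keep the light and hypoxia on during the secretion assay.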